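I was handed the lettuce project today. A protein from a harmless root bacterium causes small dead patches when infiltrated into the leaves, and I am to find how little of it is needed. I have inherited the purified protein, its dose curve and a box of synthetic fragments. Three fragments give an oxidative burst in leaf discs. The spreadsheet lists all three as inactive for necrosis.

I can't accept those labels yet, since a free peptide may give a burst without lesions while the same segment kills on a carrier. I'll keep the peptides for burst assays and map necrosis with purified, uncleaved His-tagged maltose-binding protein fusions. I'll use 1 µM if that is well above the whole protein's half-maximal dose. Before writing "inactive at this dose", I need an intact fusion that repeatedly resembles carrier alone while a longer one kills. This effect is known from just one family, so I'll also test one segment both ways.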